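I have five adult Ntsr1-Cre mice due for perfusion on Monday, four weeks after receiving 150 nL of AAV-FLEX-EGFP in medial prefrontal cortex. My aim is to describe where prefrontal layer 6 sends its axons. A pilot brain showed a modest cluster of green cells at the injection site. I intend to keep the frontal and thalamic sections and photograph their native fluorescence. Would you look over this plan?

Keep the whole brain, because those cells may lie outside layer 6. Prefrontal labeling varies among labs. GN220 can give a small layer 5a population with dense accumbens axons, whereas a line listed as GN209 can give mostly layer 6 cells, some layer 5 cells and dense mediodorsal thalamic axons. The evidence is thin, and founder line is an untested explanation, so check your own mice.

1. Get the founder designation from your colony records.
2. Counterstain for calbindin (layer 2/3), Ctip2 (layers 5b and 6) and FoxP2 (layer 6). Layer 5a is the gap between the first two bands.
3. Immunostain EGFP, since native fluorescence misses fine axons and some somata.
4. Survey sections every 300 micrometers, imaging both accumbens and thalamus.
5. Divide axon length by imaged volume, and compare targets as ratios within each mouse.
6. Count labeled somata, because sparse labeling alone can leave the thalamus blank.

If the pattern surprises you, test the same virus in the motor cortex of littermates, and confirm the target by retrograde tracing.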